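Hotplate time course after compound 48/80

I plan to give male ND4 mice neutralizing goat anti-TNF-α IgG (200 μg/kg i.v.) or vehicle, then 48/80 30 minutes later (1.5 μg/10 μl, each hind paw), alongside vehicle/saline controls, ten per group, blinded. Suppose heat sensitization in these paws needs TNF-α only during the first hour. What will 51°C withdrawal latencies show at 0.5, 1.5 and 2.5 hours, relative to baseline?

Anti-TNF-α should delay sensitization without abolishing it. At 0.5 hours, vehicle-pretreated mice given 48/80 will withdraw sooner than at baseline, while antibody-treated mice should stay near baseline. At 1.5 and 2.5 hours, both 48/80 groups should have similarly shortened latencies, for as long as the hyperalgesia lasts. Saline controls should remain near baseline throughout.

Intravenous antibody is already circulating when the mast cells release their stored TNF-α, and it enters the paw as the vessels become leaky. Only the first measurement falls within the TNF-dependent hour. After that, on your assumption, other mediators are sufficient, so persisting antibody gives no protection.

Could the antibody instead change degranulation itself? That would require it to alter mast cell responsiveness substantially within 30 minutes. The dose is only about 5 to 6 μg per mouse, against roughly milligram amounts of endogenous IgG, and 48/80 activates mast cells directly through MrgprB2, without needing TNF-α or Fc receptors. Both groups should therefore receive essentially the same initial stimulus, with their latencies separating at 0.5 hours and converging by 1.5.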